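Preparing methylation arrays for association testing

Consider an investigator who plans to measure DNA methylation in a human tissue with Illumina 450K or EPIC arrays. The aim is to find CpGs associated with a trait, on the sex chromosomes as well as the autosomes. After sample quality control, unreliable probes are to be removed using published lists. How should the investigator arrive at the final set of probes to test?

Polymorphic probes are those whose readings can be altered by genetic variants. It is tempting to apply any standard list of them and judge it by the fraction of the array removed. That fraction does not predict X coverage. On the 450K, Chen 2013 flags no X probes, while other lists flag roughly 50 to 180. Under a fixed definition, a newer SNP reference can multiply the X count several times. Reference age is thus the likeliest explanation for the spread among lists, though differing definitions or omitted sex chromosomes may play a part.

Use the following procedure for any tissue.

1. Identify the list's SNP reference and allele frequency threshold. When choosing afresh, begin with a recent annotation such as Zhou 2017.
2. Join the list to the array manifest by probe ID and count entries on each chromosome. Read zero on the X as absent coverage.
3. Compare the X count with about 150–180 for the 450K, or 170–250 for EPIC, at minor allele frequencies above 1%. These ranges remain unconfirmed for EPIC v2 and for references beyond dbSNP147, so in those cases also read how the annotation handled the X.
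4. Interpret the count together with the reference. The older Price 2013 list reaches the expected range while including variants of any frequency, and matching totals need not mean matching probes.
5. Accept a sparse Y count. Recent lists also flag fewer than ten Y probes.
6. Remove cross-reactive probes array-wide as usual. The Chen, Price and Zhou versions each include about a thousand X probes and 150 Y probes on the 450K.
7. For large cohorts or underrepresented populations, consider examining fluorescence intensities with UMtools, since recent lists can still miss variants.

Retain a list that has a recent reference and an X count near the expected range. When the reference is old, or the count is at most a few dozen, replace or supplement it with a recent annotation and recount before testing.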